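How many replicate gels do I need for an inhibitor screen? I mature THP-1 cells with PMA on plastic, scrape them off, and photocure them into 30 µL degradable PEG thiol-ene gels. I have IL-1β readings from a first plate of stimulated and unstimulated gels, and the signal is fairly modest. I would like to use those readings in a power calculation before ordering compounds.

Redo the pilot by encapsulating untreated monocytes and then differentiating them inside the gels with 200 nM PMA for 72 hours. Wash at least twice before stimulating. Macrophages prepared on plastic can die after a cure that monocytes handle well, so your present signal and variance may largely reflect survival. Extra replicates would not repair that.

Findings differ among labs, so run live/dead counts on both preparations and confirm CD11b and CD68 expression. Then base the power calculation on IL-1β per viable cell from the new pilot.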